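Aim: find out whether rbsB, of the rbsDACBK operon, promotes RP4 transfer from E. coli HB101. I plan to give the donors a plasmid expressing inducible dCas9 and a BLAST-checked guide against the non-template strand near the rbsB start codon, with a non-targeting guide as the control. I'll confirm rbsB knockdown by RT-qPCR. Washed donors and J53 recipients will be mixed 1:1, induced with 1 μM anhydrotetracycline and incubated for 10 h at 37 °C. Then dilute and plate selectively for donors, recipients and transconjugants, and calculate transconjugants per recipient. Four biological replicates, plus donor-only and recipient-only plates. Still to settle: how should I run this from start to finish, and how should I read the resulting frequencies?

Start with what dCas9 does besides silencing rbsB. It blocks transcription through the operon, so downstream rbsK, encoding ribokinase, will probably fall substantially too, and cotranscribed rbsR may follow. Neither BLAST nor rbsB RT-qPCR addresses this. Losing ribokinase changes ribose metabolism, so it is a real alternative explanation for any phenotype.

Timing also matters. Anhydrotetracycline stops new synthesis but leaves existing RbsB to be diluted by growth. If you induce at mixing, early transfer comes from essentially normal donors. Over 10 hours, transconjugants also multiply and donate RP4 without any knockdown, which could hide a substantial defect.

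I would therefore pre-induce both donors for at least five or six generations and measure rbsB, rbsK and rbsC transcripts. Include an rbsB-guide donor expressing guide-resistant rbsB from a separate promoter, with empty-vector controls. Wash, match densities, mix 1:1 and mate on filters with inducer at 37 °C for about 30 to 60 minutes, keeping 10 hours as a secondary endpoint. Resuspend, chill, dilute and plate promptly. Assuming azide-resistant J53 and no conflicting plasmid markers, use streptomycin plus kanamycin for donors, azide for recipients, and azide plus kanamycin for transconjugants. Keep your single-parent plates and add a time-zero mixture to detect mating on the plates.

Lower transconjugants per recipient, with comparable donor counts, would implicate the silenced part of the operon. You can credit rbsB only if restoring it alone rescues transfer. If it doesn't, test rbsK complementation. An unchanged frequency under the original 10-hour protocol would not exclude a role.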